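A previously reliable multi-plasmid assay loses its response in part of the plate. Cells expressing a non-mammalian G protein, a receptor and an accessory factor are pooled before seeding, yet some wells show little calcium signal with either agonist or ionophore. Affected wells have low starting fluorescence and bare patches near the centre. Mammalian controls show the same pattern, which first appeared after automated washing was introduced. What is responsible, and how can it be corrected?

The washer is most likely stripping cells from the wells. Central bare patches suggest a dispense jet hitting the monolayer or an aspiration pin coming too close. Fewer cells explain both the low baseline and the weak ionophore response, especially if the reader samples the well centre. Pooling before seeding and the matching mammalian pattern argue against a transfection or species problem.

To confirm it, image a spare plate before and after each wash, alongside a gently hand-washed plate. Run another through the washer rotated 180 degrees. If the damage follows the washer's orientation, particular pins or head alignment are responsible.

I'd make these corrections in order:

- Reduce the dispense speed to its lowest practical setting and aim at the well wall.
- Raise the aspiration pins and move them off centre, leaving about 30 to 50 µL in a 96-well plate or 15 to 20 µL in a 384-well plate. Allow for that volume when calculating agonist concentrations.
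- Clean the manifold and check that it is level and uses the correct plate definition. Partly blocked pins can produce forceful or misdirected jets, which would explain why only some wells suffer.
- Use only one or two washes, with room-temperature or warm buffer containing calcium and magnesium.
- Seed on poly-D-lysine and aim for 80 to 90% confluence, since overgrown HEK cells lift in sheets.

If the patches are present before washing, look at seeding, coating or earlier medium changes. If they appear only after agonist addition, slow the injector and raise its tips.

Should gentler washing still remove cells, return to hand washing or use a no-wash calcium kit with a background quencher, rechecking agonist potency after the switch. Before resuming, run a whole plate with one agonist concentration and look for even baselines and a response CV below roughly 10 to 15%. Repeat the affected experiments, because normalising to ionophore cannot rescue wells with hardly any cells.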